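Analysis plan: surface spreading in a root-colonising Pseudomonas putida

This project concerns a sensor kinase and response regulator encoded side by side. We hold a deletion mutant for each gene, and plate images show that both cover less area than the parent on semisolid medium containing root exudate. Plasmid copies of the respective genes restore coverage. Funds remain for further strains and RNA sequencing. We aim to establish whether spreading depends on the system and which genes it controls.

We will construct a mutant lacking both genes and base the conclusion on that strain. The existing mutants each retain one protein, which could disturb spreading by donating or accepting phosphate inappropriately. Their rescue is ambiguous because the plasmid both replaces a function and gives that protein its partner back.

1. All three deletions will be unmarked and in frame, with no functional domains remaining. The double will reuse the outer flanks with compatible junction primers.
2. Each single will receive its missing gene, and the double will receive both, at near-native expression. The parent and all three mutants will also be tested with empty vector.
3. Before imaging, we will fix the smallest loss of area that matters biologically. Every run will include all strains. We will estimate the double's difference from the parent and from each single, with 95% confidence intervals across independent cultures.
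4. A defect in the double that both genes rescue will mean that normal spreading needs the system. An interval against the parent that excludes the meaningful loss will mean that it is dispensable here, regardless of the singles. An interval spanning both zero and that loss will be inconclusive.
5. If only the singles are impaired, we will return each gene separately to the double. Renewed impairment will implicate the lone protein, and a phosphorylation-site variant will test the involvement of phosphotransfer. We will measure transcripts of the retained partner and neighbouring genes to detect overexpression or construction artefacts.
6. The candidate regulon will comprise genes that differ between the double and the parent. Changes found only in singles will be flagged as possible side effects.

The precedent for this precaution is narrow and its mechanism unconfirmed, so we assume neither outcome. Normal spreading by the double would leave open redundancy and a role on other media.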